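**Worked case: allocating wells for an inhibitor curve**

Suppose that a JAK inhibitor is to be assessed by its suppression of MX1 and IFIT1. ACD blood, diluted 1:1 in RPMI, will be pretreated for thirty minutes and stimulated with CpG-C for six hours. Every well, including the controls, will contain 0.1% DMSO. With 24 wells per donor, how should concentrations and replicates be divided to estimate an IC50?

Solvent effects are the customary concern, but DMSO is matched throughout.

The weaker assumption is that a stimulus characterised in isolated cells will supply the same signal in an unfractionated sample. Changing the matrix can change which pathway dominates, and inhibition cannot be measured on a pathway that was never induced. If CpG-C leaves these two genes near baseline, the curve will be fitted to noise, and an effective compound may be rejected.

Six-hour ACD blood can respond to CpG-C and ORN-8L, both oligonucleotides, with mainly IL-1/NF-κB transcription and no apparent interferon signature. The small molecules R837 and R848 do produce that signature. The explanation is uncertain, and experience differs among laboratories.

First, therefore, check the assay window without inhibitor. Compare a CpG-C titration with R848 and recombinant IFN-α, measuring IL1B and IL6 separately from the interferon genes. Unless CpG-C clearly induces MX1 and IFIT1, use R848, allowing for its accompanying inflammation. Then assign the wells to ten inhibitor concentrations in duplicate, two stimulated vehicle controls and two unstimulated controls.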